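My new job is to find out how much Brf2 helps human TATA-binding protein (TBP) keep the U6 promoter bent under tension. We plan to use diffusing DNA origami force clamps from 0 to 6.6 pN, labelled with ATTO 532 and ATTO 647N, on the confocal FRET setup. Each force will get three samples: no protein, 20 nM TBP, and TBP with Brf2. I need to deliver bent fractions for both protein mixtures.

When TBP and these clamps are together, the histograms contain extra density near E = 0.4–0.5 that a free duplex with protein does not show. My no-protein sample will miss it, so treating every new burst as bent could overstate bending. Whether it is a construct artefact or a partly bent complex favoured on origami is unsettled.

First, and most important, I will measure the same labelled U6 promoter as a free duplex, bare and with each protein mixture. That tells me which populations need the origami.

Second, I must protect the real signal. With 20 nM TBP alone, bent U6 sits near 0.4, right beside the extra density. It shrinks as force rises and moves to high FRET with Brf2, and it counts as bent. Cutting out the middle of the histogram would remove what I came to measure.

Third, I will normalise the histograms and fit one Gaussian without protein and three with it: unbent, bent and middle.

Fourth, I need to learn whether the middle area is steady, since being present everywhere does not make it the same size everywhere. I will choose conditions with well-separated outer peaks and low to high bent fractions, starting with the Brf2 series, and refit those replicates with the middle term omitted, fixed and free. I am looking for free areas that match within replicate error and a force trend that survives all three fits.

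Fifth, if the duplex lacks the density and the area is steady, I will fix it at the mean free value, including in the crowded TBP-only fits. If it varies, I will carry its range through those fits into my error bars.

Finally, I will report bent area/(bent area + unbent area) for each mixture and force, and list the middle area separately as a nuisance component with no structural assignment.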